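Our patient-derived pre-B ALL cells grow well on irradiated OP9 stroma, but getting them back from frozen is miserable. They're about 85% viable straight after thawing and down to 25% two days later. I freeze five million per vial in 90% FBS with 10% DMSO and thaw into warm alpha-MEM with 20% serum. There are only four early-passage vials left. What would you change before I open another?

I'd change the first 48 hours of recovery. This looks like delayed apoptosis, which dye exclusion at thaw misses, and my best bet is that the cells need stromal contact sooner and at higher density. Have irradiated OP9 settled a day or two beforehand, and put the whole vial into one or two wells of a 12-well plate at about two million cells per mL. Use your proven serum lot and make only gentle half-medium changes.

Osmotic shock is next. Thaw at 37°C until a sliver of ice remains, then add 10 mL of medium over about five minutes, dropwise at first. Spin at 200 to 300 g for eight minutes to remove the DMSO. DNase I at 50 to 100 µg/mL in the wash stops clumps trapping live cells. Skip early Ficoll, which costs too many survivors.

The damage could also date from freezing or storage, especially if the vials spent months at minus 80°C. Your freezing medium is fine. For future banks, use log-phase cells, start cooling at 1°C per minute promptly after adding DMSO, and transfer to liquid nitrogen the next day.

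Rehearse on later-passage cells first, if you have them. Freeze a batch carefully and compare your current recovery with the new one, with and without IL-7 and FLT3 ligand at 10 to 20 ng/mL. Count absolute live CD19-positive cells on days two and seven, harvesting the stroma too, because healthy blasts burrow underneath and leave the supernatant looking misleadingly dead. If every condition does well, suspect the original freeze or storage.

Then open one early vial and give it two to three weeks, since 25% viability can still be enough to regrow. Rebank as soon as it expands. If it fails, I'd put the next vial into NSG mice for expansion, then check that the recovered leukemia matches the original.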